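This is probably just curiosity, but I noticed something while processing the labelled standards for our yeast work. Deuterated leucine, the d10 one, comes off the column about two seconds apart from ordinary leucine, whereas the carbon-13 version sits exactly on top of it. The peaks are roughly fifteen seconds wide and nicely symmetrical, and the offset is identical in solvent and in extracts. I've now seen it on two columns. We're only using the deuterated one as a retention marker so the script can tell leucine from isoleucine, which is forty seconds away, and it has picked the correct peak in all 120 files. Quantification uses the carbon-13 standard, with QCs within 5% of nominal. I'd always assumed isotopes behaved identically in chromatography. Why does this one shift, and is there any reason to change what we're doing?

There's no reason to change anything. You're seeing the normal chromatographic deuterium isotope effect, and you've given each standard the job it suits.

Isotopes have almost the same chemistry, but their mass affects how bonds vibrate. Deuterium is twice as heavy as ordinary hydrogen, so a carbon-deuterium bond vibrates with a smaller amplitude and is, on average, slightly shorter and less polarisable. That subtly changes the molecule's interactions with the stationary phase and solvent, and with ten deuteriums the effect adds up to something visible. In reversed phase, the deuterated compound usually elutes a little earlier, while in HILIC the size and direction depend more on the conditions.

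Carbon-13 is only about 8% heavier than carbon-12, and it sits in the skeleton of the molecule, where it barely affects those interactions. Any shift is normally far too small to see, which is why carbon-13 and nitrogen-15 labels are preferred for quantification.

The offset could matter if you quantified against the d10, because two peaks eluting at slightly different times can experience different ion suppression. Your carbon-13 standard coelutes and so sees the same matrix as the leucine, and QCs within 5% support that. For a retention marker, a reproducible two seconds against a forty-second gap leaves plenty of margin, as your 120 correct assignments show.

I'd just note the offset in the method so that nobody later mistakes it for a fault, and carry on.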